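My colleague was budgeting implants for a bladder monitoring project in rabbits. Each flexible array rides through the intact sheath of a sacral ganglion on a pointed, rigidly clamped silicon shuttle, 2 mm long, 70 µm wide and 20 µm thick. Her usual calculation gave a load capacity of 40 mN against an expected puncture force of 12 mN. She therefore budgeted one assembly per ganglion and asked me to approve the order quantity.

The quantity assumes reliable insertion, which this shuttle cannot promise. Her 40 mN requires a pinned tip, yet a curved ganglion can roll away or let the point skid. A threefold margin does not cover the resulting eightfold loss in capacity.

She should start from the fixed-free load, π²EI/(KL)², with K = 2, E = 169 GPa, length L and I = width × thickness³/12. That gives about 5 mN. Carrying 12 mN takes roughly 27 µm. Before ordering, she should update the puncture force for that thickness, resize, and add a separate margin.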